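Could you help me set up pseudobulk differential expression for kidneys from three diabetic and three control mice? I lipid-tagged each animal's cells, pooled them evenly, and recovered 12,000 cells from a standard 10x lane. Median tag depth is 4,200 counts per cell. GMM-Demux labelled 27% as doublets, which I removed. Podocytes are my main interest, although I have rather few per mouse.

Redo the assignments first, because you may have discarded good podocytes. Your loading predicts 12 × 0.8% × 5/6 = 8% detectable doublets, far below 27%. Deep tag sequencing can make GMM-Demux and HTODemux mistake singlets for doublets. Evidence is limited, so see whether downsampling lowers your rate. Reads beyond roughly 100 counts per cell rarely help unless tags are noisy.

Rerun with demux_tags or deMULTIplex2, confirming that doublets land near 8% and few cells remain unassigned. Be wary of hashSolo and relaxed hashedDrops, which can admit doublets, and default hashedDrops, which can lose singlets. Then sum podocyte counts per mouse.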